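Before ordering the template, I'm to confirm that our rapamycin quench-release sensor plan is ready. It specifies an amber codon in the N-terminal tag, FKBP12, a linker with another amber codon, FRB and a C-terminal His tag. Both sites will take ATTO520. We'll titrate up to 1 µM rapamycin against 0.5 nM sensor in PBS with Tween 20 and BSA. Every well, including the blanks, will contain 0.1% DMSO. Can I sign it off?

Solvent effects on the dye are the obvious concern, but DMSO is the same in every well, so it can't masquerade as a dose response.

I'm less comfortable that the plan places its fluorophores without regard to what will quench them, or whether that will stop. Brightening takes both a close encounter in the resting molecule and an interruption of that encounter on binding. Making the molecule darker satisfies only the first requirement.

Here the terminal dye's nearest domain is FKBP12, which has one tryptophan, whereas FRB has four. That is the poorer order for this pair. The second amber site introduces a dye that also reduces the response, possibly because the two labels quench each other before and after rapamycin arrives. We'd get a shallow rise and might waste weeks adjusting the buffer. Scaling up translation would make good the lower yield from double suppression, but leave the rise just as shallow.

I won't sign yet. The revised template will have one amber codon, in the N-terminal tag, followed by about eight flexible residues and then FRB, so that the richer domain sits directly after the dye. About fifteen flexible residues will join it to FKBP12, with the His tag last, and I'll expect around 1.5-fold brightening. The linker stays unlabelled, because the extra quenching that serves some antibody sensors is useful only where binding releases it.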